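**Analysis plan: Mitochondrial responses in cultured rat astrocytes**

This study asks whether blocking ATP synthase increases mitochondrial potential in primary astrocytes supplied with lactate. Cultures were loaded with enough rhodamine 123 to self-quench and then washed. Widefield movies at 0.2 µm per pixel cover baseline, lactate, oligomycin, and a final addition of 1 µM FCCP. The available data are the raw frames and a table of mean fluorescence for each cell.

**Primary outcome.** We will use the change in nuclear fluorescence after oligomycin, because nuclear dye mirrors cytosolic dye. The tabulated means mostly reflect mitochondrial light, so even minor dimming by oligomycin could pass for hyperpolarization. This artifact is established in insulinoma cells, and its presence in astrocytes must be tested.

**Extraction.** Frames will be spatially high-pass filtered to retain only mitochondrial detail. A maximum projection through time will identify nuclear zones that remain free of mitochondria. Those zones will be measured on unfiltered frames, corrected for background, and divided by baseline. FCCP must increase their signal.

**Decision rule.** Each nuclear trace will be compared with its filtered mitochondrial and whole-cell counterparts. A nuclear decline will count as hyperpolarization. Declines confined to the other two will not, however consistent they are across cultures. Oligomycin responses will remain uninterpreted wherever nuclei are unresolved.

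**Limits.** Results will be reported as semiquantitative and checked with calibrated, nonquenching TMRM. An unchanged potential will not be taken to mean that ATP synthesis is absent.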